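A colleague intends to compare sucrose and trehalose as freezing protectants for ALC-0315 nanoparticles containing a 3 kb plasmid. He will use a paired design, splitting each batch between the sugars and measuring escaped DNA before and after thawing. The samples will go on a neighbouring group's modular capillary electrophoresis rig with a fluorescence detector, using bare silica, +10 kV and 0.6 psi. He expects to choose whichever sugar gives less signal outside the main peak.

Reverse the polarity to −10 kV, with 0.6 psi and a dynamic neutral coating to suppress electroosmotic flow. This puts free DNA in front of the particles. Under his planned conditions, free mRNA would be visible, but escaped plasmid travels within the main peak. Both sugars could appear protective, and pairing the samples would not reveal the mistake. He will lose resolution among particle subpopulations, so he should keep normal polarity for any such profiling.

He should fit a 50 µm capillary, 40 cm in total and 30 cm to the detector. The running buffer is 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green, and samples receive 10% v/v of 1:100 dye.

Next, he should locate free DNA by running plasmid alone. Adding plasmid to one aliquot, and disrupting another in 10–50% v/v propanol for 10 minutes at room temperature, should each increase that early peak. This will not rule out DNA–lipid complexes in it.

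Then, for each sugar, he should run free plasmid, intact particles and particles with two known spikes in both modes, looking for a separate peak that gains the expected amount.

For percentages, he should first try measuring free DNA in intact aliquots and total DNA in fully disrupted ones, each against matrix-matched standards containing the relevant sugar. Percent free is 100 times their ratio after dilution correction. The early peak's fraction of the area won't serve, because DNA gives more fluorescence after disruption.

Is reversal certain to work? No. The overlap and its remedy have been seen with only a single plasmid, and neither was quantified. Accuracy remains an open question, as does performance in his sugar solutions.

He should compare the sugars in a mode that passes the spike check for both. Failing that, he should alter the voltage-to-pressure ratio and retest, or choose the sugar with an independent assay.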